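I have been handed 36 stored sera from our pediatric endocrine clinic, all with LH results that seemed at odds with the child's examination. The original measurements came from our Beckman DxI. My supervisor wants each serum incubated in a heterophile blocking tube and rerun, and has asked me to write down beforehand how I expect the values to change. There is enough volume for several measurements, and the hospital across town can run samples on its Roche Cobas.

On the Beckman LH assay, these tubes can themselves push results up. My instinct was to predict a fall, but I should predict little change in most sera and jumps of roughly 2- to 40-fold in a sizable minority. Large falls should be rare, and Roche values should hardly move. The blocker's mouse antibodies may interact with the goat anti-mouse complexes on the assay particles, although that is unproven.

So I need treated and untreated aliquots on both analyzers. The evidence is limited, so I will also test our tubes on several interference-free sera, since a single control could miss a sporadic effect.

I will plot treated/untreated ratios on a log scale and report the median, range, and fractions that doubled or halved. The median alone would hide the jumps. Changes beyond 2.8 times our replicate coefficient of variation get flagged.

If a rise appears only on Beckman, I will treat it as a probable tube artifact and never release it as corrected LH. Untreated results that disagree beyond the usual platform bias still need investigating.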